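In saline, a vaccine antigen carrying a self-assembling peptide can scatter light like a lone molecule. In a mouse, it can nevertheless outperform the plain antigen, possibly through weak assembly in tissue. Insisting on measurable particles would eliminate it.

In metabolite mass spectrometry, a minimum intensity setting can retain a compound's main ion while erasing the weaker related ions that establish its mass. In both examples, something real is treated as missing because it falls short of a detection rule.

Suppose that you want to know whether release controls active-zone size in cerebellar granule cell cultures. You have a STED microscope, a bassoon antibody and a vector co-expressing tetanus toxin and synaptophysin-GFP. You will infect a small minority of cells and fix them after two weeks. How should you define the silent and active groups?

The available label has a detection limit, so sorting on it risks overlooking the weakest members of the treated class.

| Field | Required sign | Overlooked case |
|---|---|---|
| Vaccines | Particles | Potent fusion that looks unassembled |
| Metabolites | Sufficient intensity | Faint related ion |
| Synapses | Visible GFP | Silent, unlabeled terminal |

If overlooked terminals become controls, release will seem less important than it is. An intensity filter can be switched off, but invisible GFP stays invisible, so the remedy differs.

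The toxin can cleave the release protein VAMP2 in many terminals that pass even a strict test for being GFP-negative. Suspect this in granule cells, and check by comparing uncleaved-VAMP2 staining with toxin-free cultures. Define silent synapses by green terminals in toxin cultures, and active ones by green terminals in sister cultures infected the same day with reporter-only virus.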